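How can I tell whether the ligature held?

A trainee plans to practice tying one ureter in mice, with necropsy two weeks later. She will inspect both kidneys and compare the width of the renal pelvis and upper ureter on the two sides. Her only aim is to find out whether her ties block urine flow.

The endpoint here is visible distension, and the untied side still drains freely. That kidney becomes a misleading reference when the question concerns injury: at two weeks, its isolated cortical mitochondria lose about half their ADP-stimulated succinate respiration, so such studies need time-matched shams for each endpoint. Whatever causes that defect, it has no bearing on this drainage check.

Compare the sides as planned, without adding shams. Count a tie as successful when the pelvis and the ureter above it are clearly dilated relative to the other side.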